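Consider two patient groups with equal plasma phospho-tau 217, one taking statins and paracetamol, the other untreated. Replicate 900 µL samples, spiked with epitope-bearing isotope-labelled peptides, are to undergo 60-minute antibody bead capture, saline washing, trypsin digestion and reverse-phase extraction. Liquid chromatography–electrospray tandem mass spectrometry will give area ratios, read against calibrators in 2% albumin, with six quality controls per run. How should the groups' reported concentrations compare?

Calibration in 2% albumin assumes that the ratio of analyte to labelled standard behaves the same in a simple protein solution as in plasma. Plasma adds lipids, immunoglobulins, proteases and, in one group, drugs and their metabolites. For the comparison to fail, one of these must change that ratio differently between the groups.

The drugs could in principle disturb capture or suppress ionisation. Statins circulate at roughly nanomolar concentrations and paracetamol at roughly 100 micromolar or less, and neither resembles a tau epitope or denatures antibodies at those levels. Bead washing removes nearly all unbound small molecules, with extraction and chromatography providing further separation. The labelled peptides are present during capture and their digestion products co-elute with the native ones, so any remaining suppression should affect both nearly equally. The same reasoning covers the modest lipid changes caused by statins.

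An overlapping signal would escape that correction, and the very low abundance of phospho-tau makes this worth considering. However, an interferent would have to survive the washes and match the phosphopeptide's retention time, precursor mass and fragment masses. These drugs and their conjugates are very unlikely to do so, and fragment-ion ratios would help reveal it.

The method also relies on short standards behaving like the longer tau fragments in plasma. Their capture and digestion may differ, and albumin calibrators may not reproduce that difference exactly. This could bias absolute concentrations, but both groups supply plasma, and there is no evident reason for these medicines to change the bias.

The two groups should therefore report essentially the same phospho-tau 217 concentrations, within assay imprecision, with no systematic shift from statins or paracetamol.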